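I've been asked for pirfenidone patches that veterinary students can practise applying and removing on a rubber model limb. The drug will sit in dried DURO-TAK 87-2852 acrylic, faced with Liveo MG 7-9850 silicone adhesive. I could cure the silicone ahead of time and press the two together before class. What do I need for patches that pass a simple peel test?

I need to change that order. On this pirfenidone acrylic, ready-cured silicone bonds too weakly and gets left behind when the patch lifts. So I'll mix the silicone 1:1, degas it, spread it wet over the dried drug layer, and give it 20 minutes at 80 °C. Thickness matters too, because with that cure, coats of 10 mg/cm² or less still separate. I'll aim for 20 mg/cm², peel a few strips off a glove, and cut the class supply once they leave nothing on it.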